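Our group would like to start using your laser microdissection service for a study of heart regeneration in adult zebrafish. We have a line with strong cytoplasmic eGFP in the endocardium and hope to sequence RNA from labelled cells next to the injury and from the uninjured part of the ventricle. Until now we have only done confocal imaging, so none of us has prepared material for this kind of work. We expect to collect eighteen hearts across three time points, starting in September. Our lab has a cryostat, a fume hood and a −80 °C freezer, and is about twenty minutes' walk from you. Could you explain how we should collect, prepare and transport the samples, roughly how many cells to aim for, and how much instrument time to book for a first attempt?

We suggest a pilot on two or three spare hearts before September, because cytoplasmic eGFP is often faint in fresh-frozen sections, while fixation costs RNA yield and quality. Start with sucrose and no fixative, which can preserve both signal and RNA. This is a mouse brain method and may not transfer to heart, so lightly fix one for comparison (1 to 2% paraformaldehyde for an hour at 4 °C, rinsed before sucrose).

1. Rinse hearts in cold RNase-free PBS with heparin, then 20% sucrose in PBS. Leave in cold 30% sucrose overnight.
2. Orient in OCT so sections include injured and remote ventricle. Freeze in isopentane at −40 °C and store at −80 °C.
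3. Bring the blocks buried in dry ice in a vented box. We can then agree on sectioning, usually 8 to 10 µm on membrane slides, taken straight from the freezer through graded ethanol and xylene. We'll check fluorescence after drying.
4. Aim for 300 to 500 cells per region per heart, keeping fish separate. Endocardium is thin, so expect some muscle contamination and collect adjacent myocardium for comparison.
5. Book four hours initially, then provisionally two to three hours per heart, mixing time points across sessions.
6. Use column extraction and an ultra-low-input poly(A) library kit, aiming for an RNA integrity number near 8 in leftover tissue. Fixed hearts need an extraction kit for fixed tissue and random-primed libraries, with over half the RNA exceeding 200 nucleotides.

Include an injured GFP-negative heart, since wounds autofluoresce. If sucrose alone leaves cells too dim, use light fixation. If neither works, sort cells from separately dissected regions, accepting coarser positional information.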